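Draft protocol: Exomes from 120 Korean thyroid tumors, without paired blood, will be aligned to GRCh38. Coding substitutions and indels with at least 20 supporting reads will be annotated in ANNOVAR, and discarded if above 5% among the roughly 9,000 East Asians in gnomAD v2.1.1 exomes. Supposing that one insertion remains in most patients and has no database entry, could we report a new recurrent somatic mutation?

Comments: The size of the reference sample might seem a concern, but 9,000 people fix a frequency near 5% very closely.

The weaker point is that the claim treats a source's silence as a measurement. Large samples sharpen the values that were recorded, and do nothing for entries lost during processing.

On GRCh38, v2.1.1 omits even some alleles that most East Asians carry. Liftover, indel calling, coverage and quality filters are the probable reasons. An inherited insertion of that sort would give exactly the result you describe, and you would be publishing a polymorphism as a cancer mutation.

Absent does not mean rare, and moving to v4.0 can remove about a quarter more variants at this cutoff. Amend the protocol as follows.

1. Annotate normalized calls with current ancestry-matched frequencies, recording missing and zero separately.
2. Discard calls above 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel.
3. Look up recurrent survivors in a further Korean resource.
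4. Flag a candidate as possibly germline if over half its carriers have allele fractions of 40–60%.
5. Obtain normal tissue from carriers and test it before calling the insertion somatic.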